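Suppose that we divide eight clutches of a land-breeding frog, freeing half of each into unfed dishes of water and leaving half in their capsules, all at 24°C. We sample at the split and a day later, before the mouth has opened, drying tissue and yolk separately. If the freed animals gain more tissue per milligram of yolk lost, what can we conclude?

The obvious objection, that immersed animals simply swell, is answered by weighing them dry.

The design does resemble those in which a group denied something obtains it from its surroundings, so that its performance is credited to the wrong source. Older frog larvae can fill their guts within two days in clean-looking water while their siblings on land still hold only yolk. Any swallowed material that is weighed or turned into tissue then inflates their apparent efficiency.

That requires a working mouth, however, and this experiment ends before there is one. Neither group can swallow anything, so the usual calculation stands. For each clutch and treatment, divide dry tissue gained by dry yolk lost, and compare treatments within clutches. A consistently higher ratio in the freed animals supports more efficient conversion of yolk over that day.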